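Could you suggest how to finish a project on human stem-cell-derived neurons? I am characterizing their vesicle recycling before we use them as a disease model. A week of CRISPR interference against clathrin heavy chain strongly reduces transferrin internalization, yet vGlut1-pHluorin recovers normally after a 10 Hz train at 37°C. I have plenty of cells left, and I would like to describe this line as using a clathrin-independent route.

First find out how much clathrin is left. In mouse hippocampal neurons, about a quarter of the normal amount sustains retrieval despite poor transferrin uptake, whereas about an eighth does not, even in warm conditions. Your knockdown could lie in that gap.

1. Extend or strengthen repression until at least 90% of the protein is gone, collecting daily once loss approaches 70%.
2. At every collection, divide background-subtracted clathrin staining in targeted cells by that in untargeted neighbors. Let this ratio set your endpoint.
3. Assay transferrin and pHluorin on matching days. Scale traces as (F − baseline)/(peak − baseline), since responses may shrink. Report initial slopes in percent per second, because flat traces give unreliable time constants.
4. Graph both assays against remaining clathrin and see where each drops.
5. If recovery stalls, restore wild-type clathrin, confirm that other endocytic proteins are unchanged, and verify that external acid quenches the lingering signal.

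Published findings are mixed and human thresholds may differ, so use this graph to check. Should recovery never slow, report the depletion it tolerated.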